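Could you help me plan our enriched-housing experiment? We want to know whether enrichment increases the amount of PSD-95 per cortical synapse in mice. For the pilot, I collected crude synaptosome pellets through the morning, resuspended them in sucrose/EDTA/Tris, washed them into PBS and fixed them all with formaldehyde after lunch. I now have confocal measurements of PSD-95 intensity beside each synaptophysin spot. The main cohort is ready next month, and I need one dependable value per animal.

Replace formaldehyde with EGS, ethylene glycol bis(succinimidyl succinate), and fix each sample as soon as it is ready. Formaldehyde makes free synaptosomes clump, and shortening, chilling and quenching the treatment does not prevent it. Your pelleting and long wait encourage further aggregation. Merged particles can read as one synapse rich in PSD-95, which is exactly the effect you are seeking, and small ones will pass a size filter.

1. Get the glass ready first. Rinse it with ethanol, give it 20 minutes in 1% 3-aminopropyltriethoxysilane at 60°C, follow with three water rinses, and let it dry.
2. Alternate animals from the two groups, and use only essential spins.
3. Take each pellet straight into ice-cold PBS, with one pass through a 27-gauge needle. Drop the Tris buffer, which only partly prevents aggregation and would use up the EGS.
4. Add freshly dissolved EGS from a 100 mM stock in dry DMSO. Use 20–25 µL per final milliliter for 2–2.5 mM, and allow 10 minutes.
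5. Inactivate it with 50 mM glycine, pH 7.0, for half an hour at 4°C.
6. Plate for an hour. The terminals' negative charge anchors them to the positive coating, so you need no centrifuge or surface crosslinker.
7. Give two PBS rinses and 10 minutes in 0.05% Triton X-100, then block and label.

Rehearse this before the cohort arrives, since the dispersion benefit has only been described qualitatively and your antibodies need testing with EGS. Fixed and unfixed samples plated equally should have matching brightfield size distributions. Try several dilutions and pick one where accidental neighbors are scarce.

Neither test excludes aggregates already present, so also stain a coverslip from every mouse for VGLUT1 and VGAT, which seldom share a terminal. If double positives are rare and similar between groups, calculate each animal's median PSD-95 intensity per pair and compare those values.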